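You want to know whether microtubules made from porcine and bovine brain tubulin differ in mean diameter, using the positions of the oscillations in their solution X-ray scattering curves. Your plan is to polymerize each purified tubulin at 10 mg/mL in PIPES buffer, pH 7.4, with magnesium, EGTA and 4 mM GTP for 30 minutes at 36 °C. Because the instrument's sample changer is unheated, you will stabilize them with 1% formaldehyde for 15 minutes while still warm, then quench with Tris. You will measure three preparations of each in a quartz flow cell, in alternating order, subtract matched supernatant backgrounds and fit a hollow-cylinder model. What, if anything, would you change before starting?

Start with the size of the signal. Adding one protofilament widens a microtubule by nearly 2 nm, or about 7%. Two such similar tubulins would probably differ only in their mix of protofilament numbers, so you may be looking for a few tenths of a nanometre. Scattering can resolve that, but a treatment that distorts the wall by 1% would compete with it.

Your assembly conditions look adequate. You have about 100 µM tubulin, well above the critical concentration, and a fortyfold excess of GTP should last half an hour. Matched supernatants account for most unassembled protein, while alternating the samples handles drift.

The formaldehyde is roughly 330 mM, around a hundred molecules per lysine. It attaches to proteins quickly but forms stable bridges slowly, whereas microtubules turn over in seconds to minutes. They could therefore shorten or rearrange before being secured, leaving you with modified survivors. Treating both species identically would not rescue the comparison if fixation pushed both toward the same structure. Taxol has a similar drawback, since it can itself change diameter.

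How much cooling are you protecting against, then? A thin flow cell cools within seconds to tens of seconds, but only to room temperature. The critical concentration might rise to a few mg/mL, which should still leave much of your tubulin assembled. Losses also occur mainly from the ends, so brief cooling should weaken the oscillations much more than it moves them. The long wait in the changer is the exposure worth avoiding.

I would drop the formaldehyde and Tris, stagger the polymerizations in a 36 °C block beside the instrument, and load each sample directly at 30 minutes, with its background prepared by a warm spin. As the one check, collect short successive frames and confirm that the minima stay put before averaging them. I am fairly confident this will give a more faithful comparison, although three preparations each may only put an upper limit on a very small difference.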